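A vial of hamster cells supposedly unable to make the surface sugar heparan sulfate can contain cells that make it. Their origin is unknown, but within weeks they can dominate, and the negative control then binds peptides like its parent.

I also read that dividing T cells carrying an HIV reporter lose integrated copies over time, probably because cells expressing it are outgrown. In both cases, a late measurement describes whichever cells have taken over.

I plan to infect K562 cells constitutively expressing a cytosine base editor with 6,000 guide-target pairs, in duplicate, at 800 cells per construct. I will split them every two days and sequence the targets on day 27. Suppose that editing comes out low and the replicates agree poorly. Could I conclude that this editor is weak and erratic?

I too would be measuring after many generations, enough for faster growers to displace the rest. If active editor is costly, which is plausible but unproven, cells with little activity will spread as the sugar producers do. Edits stay permanent while edited cells become rarer. In K562, editing can fall and replicates diverge from about three weeks despite high coverage, so I could be condemning a good editor.

I'll put the main harvests on days 10, 14 and 17, and sample days 3, 6, 21 and 27 too. After confirming which consecutive days agree and have near-maximal editing, I'll pool their reads within each replicate and judge the editor on those.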